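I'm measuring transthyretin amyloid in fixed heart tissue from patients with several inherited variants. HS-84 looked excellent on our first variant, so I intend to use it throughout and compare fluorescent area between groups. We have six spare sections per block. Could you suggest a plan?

Validate HS-84 separately for each variant. In inherited prion disease, it labels A117V plaques yet can miss F198S cerebellar cores and illuminate rims, probably of amyloid-β. Whether anything similar affects your hearts needs testing.

Compare adjacent sections stained with thioflavin S, HS-84 and antibodies against transthyretin and any suspected co-deposit, including a dye-positive control. Identify thioflavin-positive, transthyretin-positive deposits first, then inspect their interiors and edges for HS-84. Keep it only if it reproduces those deposits, and otherwise use thioflavin S. Report 100 × confirmed deposit area / sampled tissue area.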